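## Collapsing dendrites can remove a firing mode

Collapsing an excitable dendritic tree while conserving axial resistance shortens it. A Purkinje model that cycles through tonic firing, bursting and silence loses its tonic phase at three dendritic compartments. Expect plain collapse of this model to need about 40, even with added dendritic load. Neocortical pyramidal models can instead lose bursting when their dendrites are either too short or too long.

For a small Purkinje model, insert one long, thin, active coupling compartment and refit extracellular potassium accumulation. Five compartments then keep the cycle and run about 50 times faster than the full model.

The likely reason Purkinje tonic firing disappears is that short dendrites couple the somatic and dendritic spike generators too tightly. This is not a like-for-like comparison of length, however: added axial resistance, rescaled channel densities or slower potassium accumulation could also explain the rescue.

## Build the reduction

Keep the soma and collapse the dendrites into three successive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ over its merged branches.

Insert the coupler between the soma and this chain, starting at 400 µm long and 3 µm in diameter for 250 Ω·cm. Give it the dendrites' active and passive properties. Use smooth-dendrite capacitance for it and its dendritic neighbor, and spiny-dendrite capacitance for the distal two.

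Compute C, the original dendritic area divided by the reduced area including the coupler, updating it whenever dimensions change. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C.

Fit potassium accumulation separately, if modeled, against the full model's tonic duration. Dividing its rate coefficient by C is the first thing to try.

## How far it holds

The coupler gives qualitative agreement in a hand-tuned rat Purkinje model. Suitable length depends on axial resistivity: a two-compartment version works with about 530 µm of dendrite at 35 Ω·cm and 240 µm at 250 Ω·cm. The geometry is not anatomical, so check synaptic responses before network use. Plain collapse remains appropriate when it preserves the behavior you need.

For other cell types, sweep coupler length in both directions with potassium accumulation and distal densities fixed, then sweep accumulation without a coupler, scoring every firing mode against the full model. Skip the coupler if accumulation alone restores every mode, and if neither sweep succeeds, tune them together or keep more compartments.

## What to do by default

When collapse removes a firing mode, add the coupler and tune its length at your own axial resistivity against every firing mode of the full model. Lengthen it when Purkinje tonic firing is missing, and search both longer and shorter when bursting is missing. Then refit potassium accumulation and confirm that both models respond alike to the same perturbation, such as sodium-potassium pump block.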